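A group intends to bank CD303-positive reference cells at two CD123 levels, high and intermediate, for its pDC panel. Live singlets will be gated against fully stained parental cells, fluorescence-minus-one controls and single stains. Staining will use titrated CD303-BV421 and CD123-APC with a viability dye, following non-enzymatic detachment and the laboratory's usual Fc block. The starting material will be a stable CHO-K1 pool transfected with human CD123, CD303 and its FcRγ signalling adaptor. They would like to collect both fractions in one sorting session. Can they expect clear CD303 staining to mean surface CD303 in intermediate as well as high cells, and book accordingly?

High and intermediate cells differ in how much APC they carry, so could CD123 brightness itself create apparent CD303 staining? BV421 is excited by the violet laser and emits in the blue, whereas APC is excited by the red laser and emits in the far red. Spillover and spreading between them are minimal, and APC is not a tandem that could break down into a blue emitter. The single stains and the control lacking CD303 antibody would reveal any residual effect across the whole CD123 range.

What separates the transfectants from parental cells besides the two antigens? They express FcRγ, whose name suggests antibody capture. But this is a signalling chain with only a tiny extracellular segment and no immunoglobulin-binding domain. Capturing IgG would require a partner such as CD64 or CD16, which has not been introduced and which CHO-K1 cells are not expected to express. Parental cells remain a suitable negative, with the Fc block as further cover.

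Could the signal come from inside the cells? They are not being permeabilised, and the viability dye excludes those with leaky membranes. Antibody must therefore meet CD303 at the surface. Singlet gating limits the chance of a negative cell travelling with a positive neighbour, and non-enzymatic detachment preserves the epitopes. Larger or more autofluorescent cells might be enriched in the high fraction, but the fluorescence-minus-one control shows that background too.

Might the intermediate cells simply have less CD303? That is plausible, because expression of co-transfected genes often correlates in a pool. It could lower the number that clear the gate, but would not make clear staining in those cells false. The sort selects directly on both markers, and the aim does not require equal CD303 levels in the two fractions. Collecting them together also gives both the same staining and instrument settings.

The group can read clear CD303 staining as surface CD303 at both CD123 levels and should book the single sorting session.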